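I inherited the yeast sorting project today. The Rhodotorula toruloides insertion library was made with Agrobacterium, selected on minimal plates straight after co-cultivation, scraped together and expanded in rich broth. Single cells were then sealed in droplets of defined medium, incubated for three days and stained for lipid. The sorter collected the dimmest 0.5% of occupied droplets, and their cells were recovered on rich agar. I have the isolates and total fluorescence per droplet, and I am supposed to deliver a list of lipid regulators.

What makes a droplet dim? It could hold lean cells, or a founder that hardly divided. I am tempted to dismiss auxotrophs because of the minimal plates, but those also held bacteria and untransformed yeast that might have fed them. I cannot prove that happened, yet nobody has shown that these isolates grow unaided.

Their share of my hits would be library frequency times chance of being sorted, divided by the sorted fraction. Supposing one in a thousand, nearly all collected, I get 0.001/0.005, or a fifth.

So I will streak to bacteria-free single colonies on rich agar, wash the cells, and spot equal numbers well apart on rich, drug-free selection and droplet media, with the parent as control. Other sole carbon sources will expose utilization defects, and weakness everywhere will suggest general sickness. Anything thriving only on rich agar gets amino acids, vitamins and nucleobases, in pools and then individually.

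Then I will check whether supplementation restores both cell number and fluorescence. I will count each class and send dim isolates that grow normally for mapping and complementation.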